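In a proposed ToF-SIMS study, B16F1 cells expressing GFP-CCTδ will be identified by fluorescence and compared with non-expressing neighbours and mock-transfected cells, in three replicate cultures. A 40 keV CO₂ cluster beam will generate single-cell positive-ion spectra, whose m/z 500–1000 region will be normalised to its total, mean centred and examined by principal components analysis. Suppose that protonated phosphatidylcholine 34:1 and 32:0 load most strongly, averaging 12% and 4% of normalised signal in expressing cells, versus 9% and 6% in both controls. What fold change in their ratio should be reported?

The ratio of phosphatidylcholine 34:1 to 32:0 is 12/4, or 3.0, in expressing cells and 9/6, or 1.5, in both controls. Within each spectrum, the two peaks are divided by the same total, so normalisation cancels from their ratio. Mean centring serves the principal components analysis, and the percentages used here are the values before centring.

One possible concern is that the m/z 500–1000 window excludes cholesterol at m/z 369.3. Including it could change the percentages, loadings and clustering, and a real cholesterol difference would be missed. However, these two ions, at about m/z 760.6 and 734.6, both lie inside the window. Adding any amount of cholesterol signal to the denominator would scale them equally, leaving their ratio unchanged. The omission only limits claims about the membrane as a whole.

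A second concern is that ion yields depend on the local matrix, including competition between protonation and sodium or potassium attachment. To create this result, that effect would have to favour one lipid over the other twofold, specifically in expressing cells. The two molecules share a headgroup and have similar chain lengths, so their yields should largely move together, and any constant difference in response cancels in the fold change. Agreement between neighbouring cells and mock controls also argues against differences in preparation. A distortion of that size is unlikely.

The value to report is a twofold increase in the PC 34:1 to PC 32:0 signal ratio in expressing cells relative to either control, from 1.5 to 3.0. This describes relative composition and does not mean that the absolute amount of PC 34:1 doubled. In the final analysis, ratios should be calculated per cell and summarised by culture, which may give a slightly different figure from this ratio of averages.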